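Why would anyone freeze an aphid from the far side of a leaf? According to my reading, liquid nitrogen poured straight on tends to sweep the insect away, along with the mouthparts that mark where it was feeding. The leaf serves as a shield.

I have also been reading about drug patches. Silicone adhesive that is cured first and laminated afterwards can separate from the acrylic layer on removal. Curing it in place works better, probably because the liquid anchors before setting. In both cases, something that looks attached comes loose under a routine force.

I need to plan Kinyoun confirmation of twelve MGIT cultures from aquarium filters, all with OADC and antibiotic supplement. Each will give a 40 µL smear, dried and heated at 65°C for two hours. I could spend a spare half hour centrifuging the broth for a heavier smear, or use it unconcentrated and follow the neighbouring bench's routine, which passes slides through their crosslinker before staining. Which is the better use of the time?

Here too I have an untested grip with a force still to come, and if the grip fails, the evidence goes with it. My rinses are the nitrogen stream, and the junction of broth and glass is the weak laminate. I could call a positive tube negative. Centrifuging would load more cells without securing them.

I can't shield cells from their stain, and my film already dries in place, so neither remedy transfers directly. What decides it is a fact about these smears: albumin and heat retain them poorly, but UV-C afterwards makes the broth's own albumin hold well enough that concentration is unnecessary.

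I'll take the second route. After heat fixation, the slides go into the UV-C crosslinker uncovered, smear side up, for about 2.1 J/cm², which is 10 minutes at 3.5 mW/cm². On the first run I'll include uninoculated medium, and count 100 fields against paper-shielded duplicates.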